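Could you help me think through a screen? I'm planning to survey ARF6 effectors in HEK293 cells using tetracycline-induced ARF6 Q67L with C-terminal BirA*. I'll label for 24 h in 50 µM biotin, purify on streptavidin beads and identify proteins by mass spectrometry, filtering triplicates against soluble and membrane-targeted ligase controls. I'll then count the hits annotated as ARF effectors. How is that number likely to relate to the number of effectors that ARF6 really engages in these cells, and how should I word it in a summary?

An effector must first encounter active bait. Q67L is analogous to RAS Q61L, so one concern is that it might not activate ARF6 sufficiently. However, this glutamine is also needed for GAP-stimulated hydrolysis in ARF6, and Q67L is a well-established GTP-loaded mutant. The C-terminal tag also preserves myristoylation. Poor activation is therefore unlikely to cost many hits.

The effector must then present an accessible lysine near the ligase, be solubilised and captured, yield detectable peptides, and exceed both controls. Scarce or unfavourably oriented partners drop out along the way, and real effectors that the membrane control also labels can be filtered away. Finally, any unannotated effector goes uncounted. Together, these losses are likely to be substantial.

In the other direction, an annotated effector of another ARF could be labelled merely by being nearby. Such additions come from a short list and are unlikely to offset the losses.

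The count will therefore probably underestimate the effectors that ARF6 engages, although it is not a strict minimum. Suitable wording would be: "BioID with ARF6 Q67L identified N previously annotated ARF effectors as proximal proteins in HEK293 cells. This probably represents a subset of ARF6 effectors and does not establish direct binding."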